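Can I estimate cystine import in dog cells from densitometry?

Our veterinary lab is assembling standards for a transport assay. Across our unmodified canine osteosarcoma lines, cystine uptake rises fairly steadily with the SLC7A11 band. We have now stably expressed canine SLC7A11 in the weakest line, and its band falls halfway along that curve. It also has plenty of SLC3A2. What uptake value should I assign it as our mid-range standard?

Best answer: A lysate band includes transporter that never reached the plasma membrane. Introduced SLC7A11 tends to yield less uptake for its band than the endogenous protein does, so your curve will probably overestimate this line, even mid-range. The likely explanation is competition for SLC3A2. Having plenty does not settle the matter, because other transporters may already occupy it.

Assign a measured value. Run radiolabelled cystine uptake on the stable line, its parent and a natural mid-range line in one session, using unstressed cells, a time point in the linear range and an erastin control. Express each line's background-subtracted counts per cell as a multiple of the parent's. Beating the parent is not enough, since the standard must reach the natural line's value. If it falls below, derive higher expressers and keep whichever matches, even if it looks overloaded on the blot.

This pattern is known from only a few lines carrying tagged constructs, and its size is unsettled. Plot your measured point against the existing curve to check it in dog cells.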